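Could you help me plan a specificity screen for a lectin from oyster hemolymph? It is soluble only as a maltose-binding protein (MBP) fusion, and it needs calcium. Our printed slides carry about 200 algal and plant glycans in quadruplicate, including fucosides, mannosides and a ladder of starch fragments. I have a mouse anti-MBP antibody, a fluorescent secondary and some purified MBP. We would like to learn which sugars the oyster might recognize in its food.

A quick screen would probably report that your lectin binds starch, because MBP itself binds malto-oligosaccharides and can also light up isomalto-oligosaccharides. Adding 10 mM maltose may only make the error more convincing. Although that is about 10,000 times its Kd, it can leave the tag on maltotriose and longer chains, where the surviving signal looks specific. Those ligands bind MBP more tightly than maltose does, and dense spots and clustered antibodies probably add avidity.

Compete with maltotriose, which binds about six times more tightly than maltose.

1. Prepare TBS at pH 7.4 with 0.1% BSA, the calcium your lectin needs and **10 mM maltotriose**.
2. Preincubate the fusion in it for 15 minutes, then apply it to the slide. You can precomplex it with the antibodies to strengthen weak signals. If you add them afterward, include maltotriose in those solutions too.
3. Put **1 mM maltotriose in every wash**. Wash twice with buffer containing 0.01% Tween-20 and once without detergent, then spin dry and scan.
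4. Run your purified MBP with and without maltotriose, at the fusion's molarity and with identical detection. The starch ladder should appear without competitor and vanish with it, including the longest chains. Confirm that your antibody recognizes sugar-bound MBP, so that a blank is meaningful.
5. If the ladder persists, raise the maltotriose in the washes or use less protein.
6. Accept only glycans that are positive in all four spots and negative in the blocked MBP control.

The evidence for this recipe is limited and qualitative, especially for the washes. TBS and sequential detection are untested, so rely on step 4 to check your conditions.

Maltotriose could also inhibit a lectin that recognizes glucose or α-glucans. Before concluding that the oyster protein ignores dietary starch, test it with a different tag and no competitor.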